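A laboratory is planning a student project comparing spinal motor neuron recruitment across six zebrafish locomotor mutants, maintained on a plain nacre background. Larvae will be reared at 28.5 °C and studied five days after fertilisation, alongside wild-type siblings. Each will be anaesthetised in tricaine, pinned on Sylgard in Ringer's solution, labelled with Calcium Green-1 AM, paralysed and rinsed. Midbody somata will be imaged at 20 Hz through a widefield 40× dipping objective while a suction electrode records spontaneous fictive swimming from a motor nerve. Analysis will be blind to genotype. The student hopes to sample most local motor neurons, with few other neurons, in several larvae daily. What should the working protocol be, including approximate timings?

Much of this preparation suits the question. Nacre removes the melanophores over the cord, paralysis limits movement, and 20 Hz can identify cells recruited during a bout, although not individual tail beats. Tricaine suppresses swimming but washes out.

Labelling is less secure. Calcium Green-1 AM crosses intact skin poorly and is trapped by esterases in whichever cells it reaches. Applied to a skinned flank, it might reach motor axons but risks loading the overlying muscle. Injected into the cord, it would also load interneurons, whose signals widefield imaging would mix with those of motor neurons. Which of those drawbacks would actually defeat the experiment? Interneurons can resemble motor neurons in both position and swim-locked activity, so their signals are hard to exclude afterwards. Muscle fibres are easily recognised and, once paralysed, should contribute mostly steady background. The skinned flank also offers a source of selectivity, because motor neurons send axons into the muscle and interneurons do not. A bath could reach most local motor axons at once, and any sensory somata that load should lie dorsally or outside the cord.

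This argues for leaving the muscle in place. Stripping it risks severing the route of uptake, damaging the recorded nerve and exposing the cord to dye. It also argues for a generous incubation, since indicator entering at the periphery needs time to accumulate in somata.

The working protocol should therefore begin with about 15 minutes to anaesthetise, pin and remove only the midbody skin on both sides. Bathe the intact muscle in roughly 40 µM Calcium Green-1 AM with Pluronic for one full hour, protected from light. Wash thoroughly, paralyse for about 10 minutes, allow 20 for rinsing and electrode placement, and record for 20. Loading one larva while imaging another should permit several daily.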